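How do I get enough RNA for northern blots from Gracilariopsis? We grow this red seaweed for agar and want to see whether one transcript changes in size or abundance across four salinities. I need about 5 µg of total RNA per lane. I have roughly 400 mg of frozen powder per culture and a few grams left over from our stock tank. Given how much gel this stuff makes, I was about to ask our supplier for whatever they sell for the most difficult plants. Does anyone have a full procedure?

Start with quick guanidine lysis and an ordinary silica RNA column. Abundant polysaccharide sends people towards specialist kits or CTAB/LiCl, but both can recover very little from agar-producing reds. Expect a standard column to give roughly four or more times as much RNA as CTAB, generally with better integrity. That could decide whether one extraction fills a lane.

CTAB is mainly useful for brown seaweeds, whose phenolics and viscous alginate tend to defeat columns. Reds carry fewer interfering compounds, so the likely priority is to stop RNases quickly and avoid losses during long handling and precipitation.

Use a standard plant RNA column kit, or do the following.

1. Keep 150–200 mg of powder frozen until you add 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA. Vortex immediately for one minute.
2. Centrifuge for five minutes at 15,000 g at room temperature.
3. Combine the clear supernatant with an equal volume of absolute ethanol.
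4. Load it onto the column and spin for one minute at 8,000 g.
5. Wash with 400 µL of 3 M sodium acetate, then twice with 500 µL of 70% ethanol, using the same spin each time.
6. Dry the column for five minutes at 13,000 g.
7. Elute with 20 µL of RNase-free water, and treat with DNase before measuring expression.

There is no clear benefit in adding phenol.

Only a couple of agar producers underpin this advice, and growth conditions may matter, so run three portions of your stock powder first. Check that the yield is sufficient and that 28S/18S is at least 1.0, because degraded RNA will smear on your blot. Absorbance ratios should be close to 2, but distrust them below about 80 ng/µL. If you later move to a carrageenan producer such as Chondrus, compare both chemistries, as CTAB may do better there.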